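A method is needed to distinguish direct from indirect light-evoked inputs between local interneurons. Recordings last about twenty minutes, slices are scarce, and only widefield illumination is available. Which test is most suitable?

The most suitable test is TTX followed by 4-AP, which works well with widefield light. TTX abolishes spikes and therefore transmission through intermediate neurons, while 4-AP lets ChR2 depolarise its own terminals enough to release transmitter. A response that disappears and then returns is strong evidence of direct input.

Allow about three minutes for baseline, five in 1 µM TTX, and eight in TTX plus 100 µM 4-AP, perfusing at 2 to 3 ml/min and flashing every 15 to 20 seconds. Rescued responses are often later and slower. If nothing returns, try brighter 5 to 10 ms pulses and, if necessary, 0.5 to 1 mM 4-AP. Failed rescue does not prove an indirect connection, because weakly expressing terminals may not release. Measure strength from the baseline, since the drugs alter release.

TTX washes out slowly, so test only the last cell in each slice, and flush the lines thoroughly afterwards. If recordings are fading early, apply both drugs together, having confirmed block by TTX alone in a few cells.

For the remaining cells, use short latency, jitter below about 1 ms and few failures over ten pulses at 0.1 Hz to classify inputs as putatively direct. Check those criteria against your drug-tested cells, because variable presynaptic spike timing can make a direct input look indirect. Before flashing faster, measure spike reliability in a few ChR2-expressing cells in your own slices with your mapping light, since interneurons may follow 10 Hz reliably or miss spikes at much lower rates.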